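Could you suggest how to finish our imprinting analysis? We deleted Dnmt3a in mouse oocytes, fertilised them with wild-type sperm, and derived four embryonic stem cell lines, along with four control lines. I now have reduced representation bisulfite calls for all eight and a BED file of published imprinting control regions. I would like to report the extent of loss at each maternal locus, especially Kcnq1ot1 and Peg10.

Your reads cover small islands of DNA, and published boundaries only approximate the imprinted regions. A deeply sequenced island can therefore be imprinted yet miss your BED intervals, taking most of a locus's evidence with it.

Start with a genome-wide test (at least 20 reads per sample, at least a 25-point difference, q ≤ 0.01). Then spend most of your effort viewing every covered CpG at each locus, including spaces between entries and 1–2 kb beyond them. You are looking for half methylation in controls that collapses in the mutants.

Bridge entries when the sites between them behave this way, and carry an edge outward as far as an adjoining run does so across replicates. Leave other edges alone. Using one final set of coordinates, average 100 × methylated / total reads over all CpGs adequately covered in all eight lines, significant or otherwise.

Show scores and site counts for both old and new coordinates, and check that controls stay near 50%. Support for such revisions is still narrow, and selecting them in your own samples can overstate loss, so verify important ones in separate lines.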